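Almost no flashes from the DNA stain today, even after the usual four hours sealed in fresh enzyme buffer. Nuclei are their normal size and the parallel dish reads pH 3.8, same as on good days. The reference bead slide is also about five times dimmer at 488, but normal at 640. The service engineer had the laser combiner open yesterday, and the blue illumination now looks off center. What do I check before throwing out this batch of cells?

Keep the cells, because this is almost certainly the 488 path. Dim beads at 488 with normal 640 put the fault in the microscope, and a fivefold loss of intensity could easily suppress your flashes.

The likeliest cause is misalignment at the combiner, giving poor fiber coupling or a clipped beam. Next is an attenuator, filter or power setting left changed, though that alone wouldn't explain the off-center illumination.

Check the software power, filters, field stop and TIRF angle against a good day. Then measure 488 power at the objective with the beam straight through, and view a uniform fluorescent slide in both channels. Low power with a lopsided profile suggests coupling or clipping. Normal power with a displaced spot suggests steering, and beads moved into that spot should brighten. If power and profile are both fine, check the green emission filter.

Send the engineer those images and readings and ask for realignment, rather than opening the combiner yourself. Turning up the laser into a misaligned fiber can damage it.

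Meanwhile, move the cells into PBS and keep them dark at 4 °C, since prolonged acid damages DNA. Once the beads are back to normal, repeat the usual incubation with fresh buffer and dye. Only if that fails, try a new dye aliquot and a freshly prepared dish.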